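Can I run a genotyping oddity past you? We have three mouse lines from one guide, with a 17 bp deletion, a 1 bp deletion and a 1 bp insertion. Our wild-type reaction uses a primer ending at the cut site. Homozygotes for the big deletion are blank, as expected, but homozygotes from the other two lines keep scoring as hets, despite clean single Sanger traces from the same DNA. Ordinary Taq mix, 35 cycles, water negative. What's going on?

Your wild-type primer is almost certainly priming on the 1 bp alleles, and I'd trust the Sanger traces. The 17 bp deletion removes enough of the binding site to stop it, whereas a single-base change leaves at most a small mismatch at the 3′ end, or none if the neighbouring bases repeat. At the usual 1.5 mM MgCl₂, Taq extends many such mismatches well enough to give a full band by 35 cycles. Wild-type contamination is unlikely, given that the big deletion stays blank.

Line the primer up against both mutant sequences. If the end still matches, you need a new design, ideally ending on the first PAM base. If it mismatches, run an annealing gradient at 28 to 30 cycles with hot-start Taq on a known wild type, het and homozygote from each line. Hotter annealing isn't always enough, so also titrate MgCl₂ in magnesium-free buffer with 200 µM dNTPs. Around 0.8 to 1.0 mM can suppress mismatched priming, but use 0.05 mM steps, as slightly too little stops all amplification. Results vary between labs, so check that hets reliably amplify while homozygotes stay blank. Adding a deliberate mismatch at the third base from the 3′ end often sharpens discrimination. Avoid proofreading enzymes, which can trim off the base you depend on.

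For routine work, I'd move those two lines to a flanking PCR and digest, if the indel creates or destroys a restriction site, or use dCAPS if it doesn't. Sanger is simplest for a small colony, and a KASP or probe assay pays off for a large one. The 17 bp line can stay as it is.

Recheck any breeders called het by this assay, as some may be homozygotes.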